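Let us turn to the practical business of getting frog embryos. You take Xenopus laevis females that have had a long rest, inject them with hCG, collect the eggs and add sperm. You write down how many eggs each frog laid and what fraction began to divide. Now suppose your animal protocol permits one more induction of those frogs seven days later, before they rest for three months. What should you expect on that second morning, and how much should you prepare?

You might expect fewer eggs of the usual quality, since oocytes grow slowly. But the ovary holds oocytes at all stages, and you should expect about as many eggs as before. It is fertilisation that may disappoint you. Plan on roughly two-thirds of the earlier cleavage proportion, so to get E embryos, inseminate E / (0.65 × p) eggs, where p is the first week's proportion. Matching last week takes about half as many eggs again. That decline is less certain than the unchanged yield, so check it against your own records.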